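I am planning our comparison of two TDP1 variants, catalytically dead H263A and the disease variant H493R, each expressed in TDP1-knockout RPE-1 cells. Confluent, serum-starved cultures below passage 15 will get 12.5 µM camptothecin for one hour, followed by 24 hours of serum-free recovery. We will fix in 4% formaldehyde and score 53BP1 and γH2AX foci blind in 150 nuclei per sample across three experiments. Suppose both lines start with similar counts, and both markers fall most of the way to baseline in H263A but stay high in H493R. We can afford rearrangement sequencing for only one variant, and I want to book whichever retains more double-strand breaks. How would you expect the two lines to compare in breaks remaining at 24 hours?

My first reading is that H493R retains more breaks. That is mechanistically plausible, because it can become covalently trapped on DNA, whereas H263A lacks the nucleophile needed to form the normal intermediate. But I need to see whether the foci support that ranking.

Replication-associated damage and dilution by division are unlikely in confluent, serum-starved cells. Similar starting counts argue against unequal initial damage, and blind scoring across three experiments makes observer bias or a fluke unlikely.

The agreement between markers reassures me less. Accumulation of 53BP1 depends largely on signalling downstream of γH2AX, so they are really two views of one response. Both could fade if ATM signalling waned or the chromatin marks were removed while the ends stayed unjoined. Nothing here shows that the two variants sustain that response equally for 24 hours.

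That matters because the apparently recovering line has no functional TDP1 either. Backup nucleases might repair its breaks, especially without a trapped enzyme in the way. Alternatively, inactive H263A might occupy the blocked ends and hinder both repair and signalling. That is only a possibility, but it would give exactly these images, with H263A holding as many breaks as H493R, or more. Scoring more foci cannot distinguish the two explanations, whereas a physical measurement can, at little cost beside sequencing.

So I expect H493R to retain more breaks, but only tentatively, since what the result establishes is more persistent signalling. I would hold the booking and run a neutral comet assay on both lines under the same conditions, sampling untreated cells, the end of treatment and 24 hours of recovery. I would then book whichever variant reproducibly retains more damage above its own baseline, even if that contradicts the foci.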